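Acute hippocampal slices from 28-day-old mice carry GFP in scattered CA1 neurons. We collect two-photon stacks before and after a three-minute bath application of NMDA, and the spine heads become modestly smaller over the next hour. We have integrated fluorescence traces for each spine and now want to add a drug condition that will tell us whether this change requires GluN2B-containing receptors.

Work backward from the signal. Integrated fluorescence F, after background subtraction and brightness correction, is proportional to spine volume. Fractional loss is therefore L = 1 − F/F₀, where F₀ is the baseline mean.

That loss arises when agonist binds GluN2B and the receptor signals through its cytoplasmic tail. Binding also promotes channel opening, but shrinkage proceeds without ion flow. Reducing current therefore need not reduce L.

Ro 25-6981 acts allosterically at the amino-terminal domain and still lets agonist bind. It can halve the current while leaving L unchanged, making GluN2B appear unnecessary.

It follows that the test must interrupt binding itself. Use 2 µM conantokin-G, a competitor at the GluN2B glutamate site, for 40 minutes before recording and throughout imaging. Average L per animal at 50–60 minutes after NMDA and compare it with vehicle. If GluN2B is required, most of the loss should disappear.

The peptide also inhibits mixed GluN2A/GluN2B receptors, and its selectivity is only partly known, so GluN2B deletion gives firmer confirmation.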